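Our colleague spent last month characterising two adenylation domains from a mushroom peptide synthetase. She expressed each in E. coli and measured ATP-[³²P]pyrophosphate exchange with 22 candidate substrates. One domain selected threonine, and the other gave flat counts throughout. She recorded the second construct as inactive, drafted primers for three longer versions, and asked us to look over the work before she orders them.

Extending the construct is the natural first move, but even a perfectly folded replacement could give the same flat counts. Exchange registers only enzymes that can drive adenylation back to ATP. She should first ask whether her existing protein performs the forward half.

We recommend retesting all 22 candidates by hydroxamate formation. She should incubate 10 µM domain with each candidate, ATP, magnesium and 150 mM hydroxylamine at pH 8 and 30 °C for 16 hours. After adding acidic ferric chloride and centrifuging, she should read at 540 nm, correct each value with its enzyme-free partner, and rank those exceeding the substrate-free control. A positive would not prove irreversibility, because this assay also uses more enzyme and time.

The leading candidate then needs an intact-mass loading test with the cognate phosphopantetheinylated thiolation domain. Some modules accumulate several residues when generously fed, so about two equivalents of amino acid and ATP will best expose a single addition.

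The threonine domain needs no rescreen. The primers become worthwhile if trapping also finds nothing.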